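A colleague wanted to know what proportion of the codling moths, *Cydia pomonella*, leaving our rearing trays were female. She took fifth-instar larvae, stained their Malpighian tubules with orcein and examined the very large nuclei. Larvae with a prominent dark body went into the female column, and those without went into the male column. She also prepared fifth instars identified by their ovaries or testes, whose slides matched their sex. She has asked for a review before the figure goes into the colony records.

Her scoring is sound, and the figure can be entered as calculated.

The point worth considering is whether a female could have produced a blank slide. The dark body is sex chromatin, an aggregate of W chromosome copies, and in some moths it fails to keep pace with the growing nucleus. Female *Lobesia botrana*, for instance, show it clearly as third instars but may show little or nothing by the fifth. For such animals, one needs younger larvae or a look at the gonads.

These larvae, however, are *C. pomonella*. In this species the body stays large and single at high ploidy, so big nuclei from late larvae are suitable material. That description rests on qualitative observations of limited stock, but her gonad-sexed controls provide the appropriate check for our own colony.

She should use the same procedure for future trays:

1. Dissect out the tubules, give them a brief fixation in Carnoy fixative, and stain them in 1.5% lactic acetic orcein.
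2. Process larvae of the same instar, sexed by their gonads, alongside the unknowns, and confirm that the females display the body.
3. Survey many nuclei in every preparation.
4. Assign animals with a consistent body to the female column, and well-stained animals without one to the male column.
5. Mark any spoiled preparation as undetermined, while retaining it in the total.
6. Calculate the female proportion as F/N, for F females among N larvae. Should there be U undetermined animals, give the range from F/N to (F+U)/N.

The result need not come out at one half to be credible, because its support comes from the controls. If she takes up another tortricid, she should validate that species and stage afresh, as close relatives differ. The present batch requires no further work.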